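Weeks of expressing a GCaMP Ca²⁺ sensor strengthens phospholamban-mutant engineered heart tissues and lowers several of their markers of metabolic and endoplasmic reticulum stress. Putting the sensor in every tissue therefore partly treats the disease you are measuring. Measure the mutation's effect in sensor-free tissues, and treat the sensor as a separate intervention in both genotypes.

Expect mutants to produce about half of control force without the sensor and about four-fifths during sensor imaging, where controls may also be slightly weaker. This is not a like-for-like comparison, because recording setup, tissue age and viral exposure also differ and could explain part of the shift. The sensor does, however, raise mutant force relative to empty virus.

GCaMP binds Ca²⁺, and this buffering is the likely reason for the rescue. An unrelated buffer, parvalbumin, also eases some stress markers but gives no clear force gain, possibly because much of it sits in the nucleus, or possibly because the sensor has other actions.

This partial rescue is seen after about a month of lentiviral GCaMP6f expression in spontaneously beating human iPSC-derived PLN p.Arg14del tissues of one genetic background. Check before relying on sensor-bearing tissues with other mutations, backgrounds or sensors.

1. Split each line's differentiation batch into untransduced and sensor arms, and repeat across independent batches. Eight tissues per arm per batch is a starting point to adjust for your variability.
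2. Measure force by post deflection on one rig at matched age, pacing rate and external Ca²⁺. Calculate R = mean mutant force / mean control force, and report 1 − R from untransduced tissues as the deficit. Take stress markers from these tissues too.
3. Record Ca²⁺ in the sensor arm, and report it as conditional on sensor expression. Briefly loading flat, sensor-free cultures with Fura-2 is a workable cross-check, although the dye also buffers Ca²⁺ and is not necessarily less biased. Include time to 80% decay, which runs about 30% longer in dye-loaded mutant cells despite normal amplitude and decay constant.

If you need sensor-bearing tissues to stand in for sensor-free ones in another model, add a dose-matched empty-virus arm, inspect absolute forces and calculate I = R(sensor) / R(empty virus), where values above one indicate masking. Accept their force readings only if empty virus leaves R essentially unchanged and the confidence interval for I, from a batch-adjusted genotype-by-virus interaction on log force, excludes a meaningful shift.

By default, take force and stress measurements from sensor-free tissues, and reserve a separate set for Ca²⁺ imaging.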